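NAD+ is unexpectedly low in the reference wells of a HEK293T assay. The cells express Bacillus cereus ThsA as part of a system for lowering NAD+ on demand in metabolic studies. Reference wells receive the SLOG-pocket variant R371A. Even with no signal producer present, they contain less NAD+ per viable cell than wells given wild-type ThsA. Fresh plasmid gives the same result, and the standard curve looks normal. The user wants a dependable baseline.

The likely cause is that R371A has gained activity. The domain that binds the signal also seems to suppress catalysis, so a change intended to block binding can increase NAD+ consumption. This behaviour is known from overexpression in Nicotiana benthamiana and must be verified in human cells.

Titrate the plasmids until immunoblots show similar ThsA levels, then repeat the producer-free comparison. Include empty vector, a constitutive NADase, catalytically dead N112A and the R371A N112A double mutant. If R371A still depletes more than wild type and the double mutant does not deplete, classify R371A as autoactive in these cells. To learn whether it still senses signal, lower expression until NAD+ is comfortably measurable, then compare active and dead producers.

Adopt N112A as the no-activity baseline and wild type with dead producer as the no-signal baseline. Switching to another pocket residue may reproduce the fault. Heightened sensitivity to a host metabolite also remains possible, and assaying purified protein with and without cell extract can help distinguish it from lost restraint.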